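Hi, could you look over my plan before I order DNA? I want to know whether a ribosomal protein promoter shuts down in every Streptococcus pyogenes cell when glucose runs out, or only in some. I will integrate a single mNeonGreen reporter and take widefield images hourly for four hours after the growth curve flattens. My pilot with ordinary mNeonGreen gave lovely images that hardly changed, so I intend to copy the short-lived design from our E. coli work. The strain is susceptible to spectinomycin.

You have only one gene copy to image, which leaves little brightness to spare. If your E. coli design uses an ASV-ending ssrA tag, expect nearly invisible cells in S. pyogenes. Choose LDD, which degrades usefully here despite its reputation for stability.

1. Order codon-optimized mNeonGreen followed by the full S. pyogenes ssrA tag, with its last three residues changed to LDD, and a stop codon.
2. Put untagged and promoterless controls at the same site.
3. Grow in RPMI-based defined medium. Starting at 100× and about 300 ms, confirm that growing cells clearly outshine the promoterless control.
4. Give exponential cultures 100 µg/mL spectinomycin or water. From background-subtracted fluorescence, calculate k = −ln(F(t)/F(0))/t and half-life = ln(2)/k.
5. Image during growth, at arrest and hourly afterward. Complete shutdown should roughly halve the signal in three hours, leaving cells dimmer but visible.

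That estimate rests on bulk measurements of one antibiotic-treated strain. Repeat the block at glucose exhaustion, and compare treated and untreated single-cell distributions before calling any bright cells active.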